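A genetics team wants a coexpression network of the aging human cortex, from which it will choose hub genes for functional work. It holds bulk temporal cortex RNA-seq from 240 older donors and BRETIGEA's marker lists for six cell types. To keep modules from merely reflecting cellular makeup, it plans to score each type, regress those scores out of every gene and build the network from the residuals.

Every residual depends on what was subtracted, so consider how a score arises. Bulk RNA pools many cells, and a marker rises with its cell type's abundance. In a simple standardized model,

`marker = √r × abundance + √(1 − r) × independent noise`.

Two markers therefore correlate at r. This gives the first test: calculate the median pairwise Pearson correlation among each type's top 100 markers.

When r is small, a score depends more on which genes contributed. This gives the second test: score 100 random sets of 50 markers from the top 500, or 25 from 250 for oligodendrocyte progenitors (OPCs), and correlate the results. Nested lists share noise and overstate agreement, as does comparing a score with its own genes.

In aged cortex, expect r around 0.1 and unstable scores for OPCs, versus roughly 0.4–0.8 for other types. Regressing out all six would subtract something of uncertain meaning. Unless the checks support OPCs, use only neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. How much an OPC term would alter the hubs is unknown, and building both networks will show it.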